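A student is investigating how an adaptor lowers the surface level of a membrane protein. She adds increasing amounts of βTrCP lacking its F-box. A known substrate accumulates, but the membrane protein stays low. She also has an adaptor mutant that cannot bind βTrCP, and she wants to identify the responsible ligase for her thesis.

**Has she excluded βTrCP?**

No. This construct can protect one substrate yet miss another dependent target at every dose. How often is unknown.

**Which experiment would decide?**

She should knock out both βTrCP1 and βTrCP2, then restore each separately, since they may not be interchangeable. Given dependence, surface signal without adaptor divided by signal with it approaches one, then recovers with the relevant paralog.

**What should her mutant show?**

It should match wild type in the knockout and differ after add-back. A lingering difference may mean the mutation also disrupts binding to other partners.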